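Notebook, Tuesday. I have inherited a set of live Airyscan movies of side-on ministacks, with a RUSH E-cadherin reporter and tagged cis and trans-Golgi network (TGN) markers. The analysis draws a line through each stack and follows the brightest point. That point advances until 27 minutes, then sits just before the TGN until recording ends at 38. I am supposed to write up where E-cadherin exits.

I can't name an exit yet. Unresolved cis and TGN pools can blur into one intermediate peak, so line scans can mislead just as centres of mass do. I'll record for at least an hour, until the ER empties, and watch for arrival at the TGN. I'll also request immunogold EM at 30 minutes to separate the pools, and blot a soluble furin-site reporter to see whether it is secreted cleaved. Other labs get mixed results, so I need these to agree in our cells. Meanwhile, I'll write that TGN passage is likely but untested.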